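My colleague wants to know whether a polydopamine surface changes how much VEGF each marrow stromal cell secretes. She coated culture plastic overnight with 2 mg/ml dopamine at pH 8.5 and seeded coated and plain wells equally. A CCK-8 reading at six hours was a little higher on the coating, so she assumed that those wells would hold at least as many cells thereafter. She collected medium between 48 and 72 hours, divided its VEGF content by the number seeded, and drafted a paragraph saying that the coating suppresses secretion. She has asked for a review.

A viability signal totals the activity of the cells present at that moment, and an early lead on polydopamine need not last. On plastic that already supports growth, touching the coating can help cells attach while delaying their division. The signal typically leads for about 12 hours and trails over 24–72 hours, with activity per cell preserved. Her coated wells may therefore contain less VEGF simply because they contain fewer cells.

The essential repair is the denominator. She should obtain DNA-based counts from parallel wells at 48 and 72 hours, then calculate secretion rate as VEGF accumulated / (average cell number during collection × 24 hours).

To establish why the counts differ, she should repeat the experiment as follows.

1. Run plain plastic against polydopamine alone, adding dilute and brief treatments, which may show no effect. Analyze any collagen-grafted surface separately, because it can boost the signal in a way that serum does not.
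2. Start 96-well plates with no more than about 4,000 cells per well.
3. Take CCK-8 readings at 6, 24, 48 and 72 hours, each relative to its simultaneous control, to locate the reversal.
4. Divide blank-corrected absorbance by cell count. Equal values show that a lower total comes from cell number.
5. Stain for Ki67, and calculate doubling time during exponential growth as elapsed time × ln 2 / ln(final count / initial count).
6. Assess attachment by the share of cells remaining after an inverted spin at 900 g for 10–15 minutes.
7. Look for interference by incubating reagent and colored product on empty coatings, and cross-check with ATP. Test free particles too, remembering that their harmlessness cannot rule out a contact effect.

This slowdown has not appeared consistently across laboratories, so her own counts must settle it. The claim about secretion should wait until then.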